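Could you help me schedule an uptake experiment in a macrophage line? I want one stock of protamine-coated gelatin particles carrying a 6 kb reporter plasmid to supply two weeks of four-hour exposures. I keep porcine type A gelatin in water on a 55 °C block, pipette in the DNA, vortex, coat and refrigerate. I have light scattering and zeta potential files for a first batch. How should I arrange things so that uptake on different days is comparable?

Your gelatin is still at 55 °C when the DNA goes in. Expect that to produce a very uneven population, with an average diameter upwards of twice what cooler mixing gives. Because size affects both settling and uptake, scheduling alone cannot make this a well-defined dose. Rebuild the stock first.

Begin with assembly. Use the hot block to dissolve the gelatin, then let both gelatin and 100 µg/mL plasmid settle at 37 °C. Work in purified water at about pH 6, with no added salt. Transfer one volume of DNA into one volume of gelatin and vortex for a minute on the highest setting.

Next, settle the formulation. Try gelatin to DNA weight ratios from 20:1 to 100:1, multiplying each by 0.1 mg/mL to get the gelatin concentration. Find where zeta potential crosses zero and avoid that point, where micron-sized aggregates can form. Select a nearby ratio that you have actually measured at 150–200 nm, with polydispersity close to 0.2. Never split the difference between two successful ratios.

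Before coating, hold the particles at 55 °C for 30 minutes and at 0 °C for 5 minutes, completing four such cycles. At this stage heat stabilizes them without chemical crosslinking. Cycled, coated particles can hold their size for weeks at 4 °C, whereas uncycled ones may grow within days.

Then qualify the stock. Use nanoparticle tracking to count particles at the start and end of four hours in medium at 37 °C, alongside an uncycled portion. You may lose over half despite cycling, but should retain several times more than without it.

Finally, size an aliquot on each exposure day and include every treatment in each session. Evidence for these conditions is limited to one gelatin and few ratios, so check mixing temperature with your material and confirm reporter expression in your cells.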